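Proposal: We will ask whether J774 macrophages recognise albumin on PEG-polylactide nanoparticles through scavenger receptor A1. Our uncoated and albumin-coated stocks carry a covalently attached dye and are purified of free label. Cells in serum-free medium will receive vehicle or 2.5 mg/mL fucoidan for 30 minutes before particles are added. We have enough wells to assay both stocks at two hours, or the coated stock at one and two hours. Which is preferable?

Review: Many readers will worry about dye leaching into cells, but a purified, covalently labelled stock largely answers that.

My concern is that the receptor's contribution is defined by subtraction with one inhibitor. If an inhibitor suppresses one route while encouraging another, the difference reports only their balance. Lake ecologists meet this with BES, which inhibits methanogenic microbes but can itself stimulate methane production in oxygenated water, possibly through photosynthetic bacteria. An unchanged rate there need not mean that nothing was inhibited.

Fucoidan could similarly lead you to dismiss a working receptor. At your saturating dose, it raises uptake of protein-free polymersomes by serum-free RAW 264.7 cells, whether their surfaces are methoxy, hydroxyl or phosphate. Nobody knows why. For your cells and polymer this is only a suspicion, but a second time point cannot test it.

Choose the design with both stocks. Wash the cells so that uncoated particles stay bare, and give each stock both treatments. Within each biological replicate, subtract cell-only background and calculate the fucoidan-to-vehicle ratio of median fluorescence. Compare the stocks through the coating-by-fucoidan interaction on log values. A bare ratio above one would reveal enhancement in your system. Against that, read a coated ratio below one as support for albumin recognition, and a ratio near one as possible masked blockade, to be checked by knockdown.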